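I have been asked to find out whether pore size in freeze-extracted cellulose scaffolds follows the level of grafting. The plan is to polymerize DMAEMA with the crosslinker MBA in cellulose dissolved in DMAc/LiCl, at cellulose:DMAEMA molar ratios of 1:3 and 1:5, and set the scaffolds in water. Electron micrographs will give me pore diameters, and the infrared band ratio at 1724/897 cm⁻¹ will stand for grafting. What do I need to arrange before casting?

In both of these formulations, most of the PDMAEMA infrared signal comes from separate microgel particles, which stay with the cellulose through days of water washing. A scaffold offcut would therefore tell me its total PDMAEMA content, with a ratio some ten to twenty times what I would get without the particles. I cannot put that on an axis marked grafting.

So I need to sample each batch before it meets water. I will dilute that portion fivefold with DMAc/LiCl, spin it at 1,448 × g for 10 minutes, and pass the supernatant through a 10–16 µm sinter. The filtrate is what I will precipitate in water, wash, dry and measure.

Even that ester band might come from fine gel or trapped chains, so I will call the result apparent grafting. The scaffolds themselves will still contain particles, which makes the offcut reading worth keeping as a second variable. I will reserve liquid from every batch and plot pore size against the separated ratio, with total PDMAEMA in its own panel.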